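Two yeast mutants, one lacking FLO11 and one lacking CIS3, form similarly smooth colonies. Only the first shows widespread changes in gene expression, possibly because the missing adhesin normally signals back to its regulators. Using it alone blames smoothness for too much. In general, removing a component may alter more than its best-known job.

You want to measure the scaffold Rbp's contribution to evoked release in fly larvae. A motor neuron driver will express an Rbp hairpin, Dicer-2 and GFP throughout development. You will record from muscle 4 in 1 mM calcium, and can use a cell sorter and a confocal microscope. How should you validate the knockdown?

Long-term removal of one cooperating component can drag others down, and their effects are then counted as its own.

| Role | Yeast | Fly |
|---|---|---|
| Intervention | FLO11 deletion | Rbp RNAi |
| Intended loss | Fluffy shape | Rbp function |
| Additional loss | Regulator expression | Partner expression |
| Overstated | Effect of shape | Rbp's direct role |

Rbp RNAi cuts unc-13 mRNA by about half and also lowers cac and Rim, by a mechanism still unproven. Checking only the target and predicted off-targets would miss this.

Run qPCR for all four genes in sorted neurons, normalising to αTub84B and EF1α. Compare with a non-targeting hairpin matched for driver, transgenes and insertion site, and include direct unc-13 knockdown as a benchmark. Call a partner preserved only when its confidence interval excludes a meaningful decrease. If one falls, confirm by staining and report the losses together.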